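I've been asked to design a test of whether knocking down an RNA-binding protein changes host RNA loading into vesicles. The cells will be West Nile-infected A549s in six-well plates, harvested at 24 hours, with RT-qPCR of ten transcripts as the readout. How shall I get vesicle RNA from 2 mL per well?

At that scale I'll be recovering particles indiscriminately, and anything sampled together tends to get one label. I recall that a membrane tension dye overstates tension at cell edges, probably because neighbouring free membrane shares the optical slice. My neighbours are virions. Any host RNA they carry would inflate apparent loading, so altered virus output could look like altered sorting.

These virions are known to be more heat-labile than vesicles. I'll give all clarified media 1 U/mL RNase A, no detergent, then 56°C for an hour, as heat alone leaves viral RNA traces. After 15 minutes at 3,000 × g, I'll precipitate the supernatant. First I'll confirm viral RNA loss and vesicle survival on spare wells.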